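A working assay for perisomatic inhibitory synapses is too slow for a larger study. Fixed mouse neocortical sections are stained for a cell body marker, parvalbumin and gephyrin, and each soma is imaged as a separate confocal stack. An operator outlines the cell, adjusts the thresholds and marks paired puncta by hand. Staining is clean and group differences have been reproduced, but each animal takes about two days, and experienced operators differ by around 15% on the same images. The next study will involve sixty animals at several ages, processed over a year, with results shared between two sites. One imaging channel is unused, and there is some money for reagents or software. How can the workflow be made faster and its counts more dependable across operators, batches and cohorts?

I would automate the scoring and put synaptotagmin-2 (Syt2) in the spare channel. It marks cortical PV boutons as discrete puncta, which software separates more easily than PV-filled axons. Both markers rise during development, so pilot your youngest age and use VGAT instead if Syt2 is weak.

Capture several somata per stack using saved stage positions, at roughly 80 nm pixels and 0.25 µm steps. Segment them in 3D with Cellpose, detect puncta with ilastik, and count boutons touching the soma. Separately score the fraction with gephyrin within about 0.3 µm, on the side facing the soma. Requiring gephyrin can discard real somatic synapses, especially small ones, while contact alone admits bystanders. Evidence on this loss is mixed, so check it at each age by staining companion sections for a GABA-A receptor subunit too. Report counts per surface area, since cells grow. Operators then only reject bad outlines, blind to group. Imaris is a good alternative if nobody can maintain scripts.

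Train across ages and sites, then test against consensus counts on about 30 separate cells. Check that errors are similar across groups and that your known difference reappears in the paired counts, then freeze the pipeline. If pairing remains unreliable, automated detection with blinded correction still saves time.

Buy single antibody lots for the year, standardise fixation, and balance ages and groups across batches and sites. Include reference sections from the same brains in every run to reveal drift, and have both sites image a shared slide set first. Around 15 to 20 cells per animal is a sensible start, with animals as your replicates.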